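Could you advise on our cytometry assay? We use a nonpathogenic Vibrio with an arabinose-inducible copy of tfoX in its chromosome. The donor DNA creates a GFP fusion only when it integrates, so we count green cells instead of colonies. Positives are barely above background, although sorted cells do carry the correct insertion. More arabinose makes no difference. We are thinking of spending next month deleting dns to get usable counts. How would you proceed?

First add inducible qstR alongside your tfoX. The import and integration genes need both regulators, so neither extra arabinose nor nuclease removal is likely to fix a QstR shortage. Your rare, genuine insertions make this worth trying.

Introduce empty, tfoX and tfoX-qstR plasmids, induce, and supply equal donor. Compare log green fractions among live cells across replicates, setting gates with no-DNA controls. A large rise specific to the pair points to limiting QstR. This remedy has little testing across strains, so verify sorted cells again, and keep the deletion in reserve.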